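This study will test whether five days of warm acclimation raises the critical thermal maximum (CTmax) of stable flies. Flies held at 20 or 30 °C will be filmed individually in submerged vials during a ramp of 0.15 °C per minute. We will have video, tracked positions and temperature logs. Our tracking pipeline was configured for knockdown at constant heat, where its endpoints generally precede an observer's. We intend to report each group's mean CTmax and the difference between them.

We will determine scoring bias specifically for the ramp. With the static noise threshold, overestimation is the likelier error, because false detections after coma probably outweigh missed twitches. This expectation has a slim evidence base, so no fixed correction will be applied.

Dead flies will undergo the complete ramp to supply a new threshold and show whether noise increases with temperature. Activity will be summed in 15-second bins, the threshold subtracted, and negative values zeroed. The last positive bin will define provisional CTmax. We will review footage wherever this lies well beyond the collapse in activity, and check clustered endpoints against shared artifacts and the end of recording.

A blinded observer will score a random subset from both groups. We will calculate automated minus manual CTmax and test method and method-by-acclimation effects. Each ten minutes of delay represents 1.5 °C.

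Secondary outcomes will be total distance and last midline crossing by the body centre, with the number of flies that never cross reported. Absolute CTmax will be reported only after validation.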